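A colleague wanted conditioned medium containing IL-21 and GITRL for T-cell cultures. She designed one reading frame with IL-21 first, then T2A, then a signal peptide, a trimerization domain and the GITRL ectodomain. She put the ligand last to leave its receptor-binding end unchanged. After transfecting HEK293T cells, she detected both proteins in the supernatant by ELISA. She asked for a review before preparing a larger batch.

Her design is reasonable, and she should keep it.

A TNF-family ligand behind a cytokine and a 2A peptide deserves a second look when the ligand is a full-length type II membrane protein. It must then insert through a signal anchor, leaving its N-terminus in the cytosol. In that arrangement, surface display can nearly disappear while the cytokine is secreted normally. The evidence is limited, but it is enough to make ligand-first the default for such pairs.

Her GITRL, however, is an ectodomain with its own signal peptide. It has no cytosolic tail or signal anchor, and both products are meant to enter the medium. There is no surface display to lose. Protecting the ligand's C-terminus is therefore a sound reason to put it last, and supernatant is the right material to assay.

She can proceed with the ordinary checks.

1. She should confirm by sequencing that IL-21 has no stop codon, that T2A is in frame and that both proteins have signal peptides.
2. She should collect medium at about 48 hours, clear it of cells and quantify each product against a standard curve, using mock-transfected medium as the blank.
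3. She should run a reducing immunoblot, because an ELISA may also detect an uncleaved fusion.
4. She should test each activity, using STAT3 phosphorylation for IL-21 and a GITR reporter assay for the ligand. IL-21 carries the T2A remnant, so comparison with recombinant IL-21 is worthwhile.
5. She should titrate the medium on her T cells, then prepare the larger batch and freeze single-use aliquots.

If those checks pass, she has no reason to build the reverse order or to stain the producer cells.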